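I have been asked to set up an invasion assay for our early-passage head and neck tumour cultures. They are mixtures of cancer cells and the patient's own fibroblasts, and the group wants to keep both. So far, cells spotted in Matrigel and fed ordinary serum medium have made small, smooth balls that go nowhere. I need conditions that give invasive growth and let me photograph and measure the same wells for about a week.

My first thought is collagen I, but the fibroblasts would pull on its fibres. A dense spot can contract and wreck the gel in about five days, before my endpoint, and no safe dose is known. I will therefore keep pure Matrigel at 4 mg/mL and get invasion from the medium.

That medium is complete Endothelial Cell Growth Medium 2 mixed 1:1 with fibroblast-conditioned medium. I will collect the latter from cancer-associated fibroblasts at 80–90% confluence in DMEM/F12 with 10% serum, then spin it, filter it at 0.22 µm and freeze one pool at −80°C.

In a 96-well plate, I will set 30 µL of gel per well for two hours, add another 10 µL, and inject 5,000 cells in 5 µL into its centre before it sets. Dispersed cells would only make small, slow structures.

The evidence for this recipe is limited, so each isolate gets untreated wells for the whole week. I will watch for retraction, track area and outline, and stain for E-cadherin and vimentin to check that both populations remain.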